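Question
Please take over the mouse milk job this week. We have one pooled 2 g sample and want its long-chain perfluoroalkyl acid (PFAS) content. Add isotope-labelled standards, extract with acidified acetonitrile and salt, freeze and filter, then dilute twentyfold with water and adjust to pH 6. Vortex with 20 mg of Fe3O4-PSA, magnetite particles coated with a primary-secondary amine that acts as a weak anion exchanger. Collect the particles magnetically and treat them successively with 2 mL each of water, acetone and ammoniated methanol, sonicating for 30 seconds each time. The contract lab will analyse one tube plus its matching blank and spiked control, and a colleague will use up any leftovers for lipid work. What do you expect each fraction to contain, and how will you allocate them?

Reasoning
I'll take it on. The usual weak anion exchange pattern would put salts and sugars in the water, neutral lipids in the acetone, and PFAS in the ammoniated methanol. That suggests submitting the last fraction and giving the rest away, but with only one sample I want to check that the pattern transfers.

Loading looks reasonable. At pH 6 the acids are anions and the amines are largely protonated, while twentyfold dilution weakens the acetonitrile and salt. A short water wash should remove little of the long-chain compounds. Modest losses at either step would be corrected by the labelled standards.

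The acetone step is less secure. The familiar organic wash comes from cartridges with a substantial bed of exchanger, usually conditioned or buffered to keep it charged. You have 20 mg of coated magnetite, rinsed in plain water and then sonicated in unbuffered solvent. Long fluorinated chains may be held substantially by their aversion to water, which acetone removes, and I cannot assume that ion pairing will hold them afterwards. I also know that PSA is used to clean up acetonitrile extracts while leaving much of the PFAS in solution. Acetone could therefore act as an eluent. The standards would reveal that loss, but could not restore detectability once the fraction had gone to lipid work.

I expect mostly salts and polar residue in the water, residual lipid and quite possibly much or most of the long-chain PFAS in the acetone, and the more tightly bound remainder in the ammoniated methanol. I am unsure of the split, but we needn't bet on it. Combining the organic fractions costs some cleanliness, which should be tolerable because freezing and filtering remove much of the fat, and the standards compensate for moderate ion suppression.

I will pool the acetone and ammoniated methanol, concentrate them gently, and submit them in methanol as the single tube, treating the blank and spiked control identically. The aqueous leftovers will stay with me until recovery is confirmed. Your colleague can have the frozen-out fat and filter residue, but none of the acetone.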